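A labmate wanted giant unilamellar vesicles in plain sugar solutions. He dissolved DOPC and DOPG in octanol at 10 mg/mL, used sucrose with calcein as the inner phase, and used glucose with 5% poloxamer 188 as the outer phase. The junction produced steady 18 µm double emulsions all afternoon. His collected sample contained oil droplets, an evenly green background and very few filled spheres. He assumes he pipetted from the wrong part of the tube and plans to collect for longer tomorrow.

Longer collection is unlikely to help, because free oil, released dye and few vesicles together point to rupture. The first suspect is 5% poloxamer in the absence of glycerol, which can break vesicles as the octanol dewets, possibly through gradients in interfacial tension. The effect is not universal: laboratories see anything from near-total loss to routine success, and the difference is unexplained. He should proceed as follows.

1. Confirm the problem in a small, fresh batch with a fluorescent membrane label, counting vesicles that hold calcein.

2. If they rupture, make the most important change by lowering poloxamer to 0.1% w/v (1 mg/mL) in 0.5 M glucose outside. Use 0.02% in 0.5 M sucrose inside.

3. Use 25 mg/mL lipid at 2:1 DOPG:DOPC. Less charge demands more lipid, roughly 35 mg/mL at one-third DOPG.

4. Confine the droplets at a diameter about 1.2 times the channel height. His need a channel 15 µm high.

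5. Set total flow divided by cross-section to about 1 mm/s. At a width of 400 µm, that means about 22 µL/h. Fast flow hinders separation, so widen the channel for more output.

6. Provide about 30 seconds of residence, or 30 mm of channel. Dewetting time is the distance needed for the whole stream to convert divided by mean speed, and should be about 10 seconds or less.

7. If oil caps remain, raise lipid concentration or charge first, then centrifuge at 2,000 × g for one minute. Spinning broadens the size distribution, and hard spins fragment vesicles. Keep salt out for now, since 100 mM can stall this mixture.

8. Count filled vesicles again, and confirm single bilayers by calcein release through α-hemolysin pores alongside an untreated control.

These settings derive from one setup with roughly 16 µm droplets and few lipids. He should treat 0.1% as a working value that may not be optimal, and let his own counts decide.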